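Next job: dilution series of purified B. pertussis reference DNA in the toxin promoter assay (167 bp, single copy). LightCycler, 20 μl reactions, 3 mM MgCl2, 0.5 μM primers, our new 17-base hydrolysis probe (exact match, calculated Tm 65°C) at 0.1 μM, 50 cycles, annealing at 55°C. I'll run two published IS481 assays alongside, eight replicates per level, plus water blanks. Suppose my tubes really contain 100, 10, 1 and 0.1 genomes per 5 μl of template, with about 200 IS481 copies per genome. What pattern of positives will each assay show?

A well-behaved PCR can detect one or a few molecules, so positives near the endpoint depend mainly on whether a tube receives any target. With a mean of m independent targets per tube, that probability is 1 − exp(−m).

The IS481 copies start out linked on one chromosome, but ordinary purification shears the roughly 4 Mb genome into pieces of tens of kilobases. At 0.1 genome per tube, the average of 20 copies should therefore arrive on roughly 5–15 separate fragments, leaving very few tubes empty.

Could our new probe report so poorly that weak promoter positives are missed? It matches exactly, its calculated Tm is 10°C above annealing, and 0.1 μM is a normal working concentration. A single template should reach detectable amounts at roughly cycle 36–40, leaving ten or so cycles spare. A somewhat inefficient probe would lower the curves and delay crossing by a cycle or two at every level. To erase low-copy positives it would have to be barely working, which nothing in this design suggests.

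The expected pattern is therefore as follows.

| Genomes per tube | Toxin promoter | Each IS481 assay |
|---|---|---|
| 100 | 8/8 | 8/8 |
| 10 | 8/8 | 8/8 |
| 1 | About 5/8 (63%) | 8/8 |
| 0.1 | 0–2/8 (about 10%) | 8/8, occasionally 7/8 |
| Water | 0/8 | 0/8 |

At one genome, anything from three to seven promoter positives would be ordinary sampling variation. Crossing points should rise by about 3.3 cycles per tenfold dilution, with the promoter values scattering and levelling off once positive tubes hold just one or two copies. IS481 should cross roughly 7–8 cycles earlier at equal input, given similar efficiencies.

All three assays should be reliable down to 10 genomes. Below that, the promoter assay will drop out because tubes lack its target, while both IS481 assays stay positive through 0.1 genome.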